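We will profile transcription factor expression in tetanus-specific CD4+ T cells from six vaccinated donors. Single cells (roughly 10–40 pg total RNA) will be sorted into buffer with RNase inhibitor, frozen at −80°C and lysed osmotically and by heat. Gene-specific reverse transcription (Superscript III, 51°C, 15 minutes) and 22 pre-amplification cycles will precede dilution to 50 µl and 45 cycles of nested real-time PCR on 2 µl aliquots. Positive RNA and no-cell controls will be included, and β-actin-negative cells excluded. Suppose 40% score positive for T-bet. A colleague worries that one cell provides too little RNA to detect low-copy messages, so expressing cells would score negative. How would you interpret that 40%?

What this assay needs is at least one T-bet molecule converted into amplifiable cDNA, so the total RNA mass is a poor guide to sensitivity. Twenty-two cycles give up to four million copies per starting molecule. Even with imperfect efficiency, a 2 µl aliquot of the 50 µl should contain thousands or more, which nested PCR will readily detect. Dilution therefore costs essentially no positives.

Your colleague's concern applies earlier, at lysis and reverse transcription. If each message has, roughly, a 30 to 50% chance of being captured, a cell with ten copies is missed about 3% of the time or less, while one with two copies is missed a quarter to half of the time. For the true fraction to be 80%, half of all expressing cells would have to be lost, requiring most to hold only one or two copies, or much poorer capture. That is possible for barely expressing cells, but less likely for cells with substantial T-bet expression, given immediate RNase protection and gene-specific priming. Excluding β-actin-negative wells removes gross failures, although such an abundant message doesn't establish low-copy sensitivity.

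If no cells expressed T-bet, could you still get positives? Carried-over amplicon should also appear in the no-cell wells. Genomic DNA would escape that control, but the usual intron-spanning primers exclude it, and efficient genomic amplification would tend to make most cells positive. Confirm that design, or check some cells without reverse transcriptase.

With clean controls, I would read the result as about 40% of the evaluable tetanus-specific cells containing detectable T-bet mRNA when sorted, probably a modest undercount of the weakest expressers. Single-cell input is no reason to discount it. A dilution series of T-bet RNA would define the detection limit, and because transcription fluctuates, the percentage need not equal that of cells containing T-bet protein.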